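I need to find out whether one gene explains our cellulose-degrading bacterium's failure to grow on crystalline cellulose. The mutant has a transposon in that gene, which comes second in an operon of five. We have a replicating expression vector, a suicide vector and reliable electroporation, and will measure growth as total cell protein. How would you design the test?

The obvious test puts a good copy into a cell that retains the broken one. Copies that share sequence can trade parts, so a test meant to change one thing may change several.

Here the transposon may silence genes three to five, and a crossover with your construct could reactivate them. Anything from none to all of the recovered growth might be theirs, although you would credit gene two.

Even a replicating vector carrying just that gene can restore downstream expression, probably through recombination. You can start with it, provided you examine the complemented strain itself. Quantify the last three transcripts in the growth cultures, beside wild type, mutant and empty vector. Use junction PCR to detect integration, and primers outside the cloned region to detect repair. Growth without downstream expression shows that gene two suffices. If expression returns, use your suicide vector to make an unmarked in-frame deletion, complement from a distant site with minimal shared sequence, and measure expression again.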